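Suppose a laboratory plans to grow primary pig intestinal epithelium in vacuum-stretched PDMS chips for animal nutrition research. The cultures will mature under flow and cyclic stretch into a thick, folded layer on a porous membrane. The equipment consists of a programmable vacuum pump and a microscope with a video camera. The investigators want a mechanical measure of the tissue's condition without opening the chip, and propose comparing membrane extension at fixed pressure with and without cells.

A soft epithelium can leave extension apparently unchanged while slowing the membrane's return. Mature Caco-2 tissue does this, lengthening recoil time by about half. Expect something similar from pig cells, but test it, particularly as laboratories differ in their results.

Confirm that steady strain is linear in pressure. Hold about 10% stretch, release abruptly, and film with the resting plane in focus, initially at ten or more frames per second for at least five seconds. Obtain crosswise strain from pore positions, fit ln(strain) against time, and calculate the retardation time, τc = −1/slope.

With pneumatics fixed, time repeated releases in three or four mature chips before and after a sham flush. Finally, add trypsin and remeasure the same spots an hour later, with the cells flushed out. Treat a coated cell-free chip alike.

Does the delay reflect how well cells are linked? Most likely it does, although the quantity of attached material could be what counts. Adopt τc if only cell removal shortens it beyond scatter and it follows graded damage assessed by permeability. Otherwise, use standard barrier assays.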